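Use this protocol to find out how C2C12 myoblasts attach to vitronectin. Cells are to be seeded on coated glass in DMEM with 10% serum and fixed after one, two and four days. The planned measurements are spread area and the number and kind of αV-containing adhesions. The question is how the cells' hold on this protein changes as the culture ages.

Most people would begin by coating glass with vitronectin, and that is correct here. The choice causes trouble when the aim is to obtain large αVβ5 networks quickly, since a short culture can miss them and fibrillar collagen I supplies them within three days. This protocol asks about attachment to vitronectin itself, so collagen would answer a different question.

1. Coat with vitronectin at 5 µg/mL, which suits both focal adhesions and small plaques.
2. Seed every coverslip from one suspension at the same density, so that time points are comparable.
3. Fix on days one, two and four. Expect focal adhesions at the start and small plaques near the end.
4. Stain for αV, vinculin and stonin1, and measure spread area and adhesion counts. Vinculin identifies focal adhesions, and shape separates the stonin1-positive plaques, retraction fibers and any networks.
5. Record networks if they occur. Their absence at this age does not mean the coating failed, as they may take until about day ten.

Stay with vitronectin throughout, and report the adhesions found on each day.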